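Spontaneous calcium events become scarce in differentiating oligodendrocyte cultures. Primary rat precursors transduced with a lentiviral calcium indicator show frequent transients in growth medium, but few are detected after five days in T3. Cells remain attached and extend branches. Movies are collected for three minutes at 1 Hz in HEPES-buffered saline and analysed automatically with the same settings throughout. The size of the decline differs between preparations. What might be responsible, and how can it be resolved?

Much of the decline is probably real, because somatic calcium transients generally become less frequent as precursors differentiate, and the remaining activity shifts into processes. Preparations that differentiate faster would then show larger drops. Image sister cultures at days 0, 1, 3 and 5, then stain for PDGFRα, O4 and MBP. If cells at the same stage behave alike across preparations, report activity by stage, with preparation as the replicate.

Next most likely is that you are missing local events. Whole-cell regions dilute small signals, 1 Hz misses brief ones, and three minutes undersamples rare ones. The quickest check is to watch several existing movies as ΔF/F, blind to condition, and compare your counts with the software's. Then record a few fields at 5 to 10 Hz for ten minutes at low illumination, using small process regions or an event-based tool such as AQuA, with thresholds scaled to local noise.

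Indicator expression may also fall with differentiation, particularly from a CMV promoter. Compare resting brightness and finish recordings with 100 µM ATP followed by about 5 µM ionomycin. A weak ionomycin signal points to the sensor, in which case try an EF1α-driven, membrane-targeted version. Strong responses to both suggest that the cells are responsive but quiet. Loading untransduced sisters with 2 to 5 µM Cal-520 AM gives an independent check.

Finally, the media may contribute. Switching to T3 usually also removes PDGF and FGF, which can promote calcium signalling, and saline removes other stimuli. Compare saline with conditioned medium under CO₂, and include precursors deprived of growth factors for a few hours. Keep the saline at 35 to 37 °C with glucose and about 2 mM calcium, and always allow 15 minutes after the exchange.

If events remain scarce in responsive cells after these checks, accept the decline as a feature of differentiation in your cultures. To study sheath activity, move to neuronal coculture.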